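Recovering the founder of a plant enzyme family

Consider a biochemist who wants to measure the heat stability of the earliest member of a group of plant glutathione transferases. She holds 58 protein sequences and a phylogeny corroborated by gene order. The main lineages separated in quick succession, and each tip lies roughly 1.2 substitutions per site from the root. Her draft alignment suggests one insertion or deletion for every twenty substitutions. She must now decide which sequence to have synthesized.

It seems natural to give the phylogeny to a phylogeny-aware aligner. In a divergent, indel-rich family with short internal branches, however, a correct guide tree can produce a worse root. With PAGAN, and also with Clustal Omega, it tends to improve most ancestors at the expense of the deepest, for unknown reasons. PRANK benefits at all depths, yet MAFFT L-INS-i and E-INS-i generally recover the root better still.

The procedure is therefore as follows.

1. Establish tree height, tree shape and gap frequency from the draft, and mark the node wanted.
2. For the root, align with L-INS-i (`--localpair --maxiterate 1000`) if there is one alignable domain, or E-INS-i (`--genafpair --maxiterate 1000`) if there are several. This is the decisive choice. Avoid default FSA.
3. Prepare a second alignment in PRANK, guided by the trusted phylogeny.
4. Where PAGAN or Clustal Omega is unavoidable, let it compute its own guide tree for the root. Supply yours for shallower targets.
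5. Perform marginal reconstruction with likelihood-based indel inference on each untrimmed alignment, always using the trusted phylogeny at this stage.
6. Regard positions where the ancestors differ as uncertain, and question any ancestor much longer than its rivals or the modern enzymes.

Length deserves attention because underalignment, the scattering of homologous residues into separate columns, appears to cost more than forcing unrelated residues together. The surplus columns probably become false ancestral residues. Measure the ancestor itself, since alignment length does not predict its size.

These preferences rest on idealized simulations and may shift with real proteins, unbalanced trees or newer software. To check them, simulate sequences on your phylogeny with plausible indel rates, run each pipeline, and align each inferred root to the true one. Accuracy is 1 − (extra residues + missing residues + mismatches) / pairwise alignment length. Score the root separately, because averaging over nodes conceals its failures.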